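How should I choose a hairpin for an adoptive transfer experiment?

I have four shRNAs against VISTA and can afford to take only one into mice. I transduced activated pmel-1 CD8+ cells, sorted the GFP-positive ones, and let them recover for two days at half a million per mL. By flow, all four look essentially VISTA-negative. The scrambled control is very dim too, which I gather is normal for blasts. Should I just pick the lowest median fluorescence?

No, because with a nearly negative control you would mostly be ranking noise. Your recovery culture is the likely culprit. Mouse CD8+ blasts are quite capable of displaying VISTA, and they keep it for 72 hours or longer when crowded. Seed them under roughly three million per mL and it is gone by the next day, whatever hairpin they carry.

Repeat the recovery with the volume matched to each sort's yield: mL of medium must not exceed live cells divided by three million. A yield of 1.2 million gets 400 µL, or two wells of a 96-well plate. Give all five constructs the same density, watch viability, and refresh spent medium by partial exchange.

Stain the scrambled cells before reseeding, a day later and at readout, against knockout or isotype background. The cutoff is only one lab's estimate, so if they fade, compare 0.5, 1, 2, 3 and 5 million per mL.

Once the control is clearly positive, calculate knockdown as 1 − (hairpin signal − background)/(scrambled signal − background), and choose your construct on that basis.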